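# Faint staining after a start-codon knockout

In a mouse gene whose mutant mRNA escapes decay, removing the start codon or shifting the frame just after it can leave a little real protein. Calling the faint staining background then turns a partial loss into a false knockout. This can happen even when many out-of-frame start codons precede the next in-frame one and discovery mass spectrometry finds no peptides.

The protein comes from the surviving transcript. Translation may begin at a downstream in-frame start codon, giving a truncated product. Alternatively, a noncanonical start or an alternative transcript may bypass the edit, giving nearly full-length protein.

Residual signal occurs with Ki-67 in mouse intestine and fibroblasts, and its dependence on the transcript is established in a fibroblast line. Other genes may differ, particularly if their mutant mRNA decays or their antibodies are less sensitive (Ki-67 antibodies recognise a repeated domain). No particular residual level should be assumed. In any gene, however, a start-site edit leaves the downstream coding sequence intact, and finding no peptides does not prove absence.

Take the first two steps by default. Continue if your conclusion requires complete absence.

1. Measure the mRNA by qRT-PCR and stain with an antibody against a downstream epitope. Persistent mRNA makes residual protein plausible.
2. Treat faint signal as unresolved. Subtract only independently measured background, never the mutant's signal. A control without primary antibody cannot reveal that antibody's cross-reactions.
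3. Treat mutant and wild type with two independent siRNAs and a control siRNA. Confirm knockdown, allow for protein turnover, and image identically. Signal that falls with both siRNAs indicates residual protein. Signal that persists while wild-type staining clears is probably background. Poor knockdown is inconclusive.
4. If the signal falls or remains unresolved, make an independent null. One workable recipe in cells combines two TALEN pairs, cutting at the start codon and just past the stop codon, with a GFP knock-in construct carrying homology arms. Enrich with a co-transfected hygromycin-resistance reporter of nuclease activity, then screen about a hundred clones.
5. Verify the null's transcript, protein and locus, since an intended deletion can turn out to be a rearrangement. Inspect overexposed images of the normally brightest cells.
6. Stain wild type, mutant and null together. For a first estimate of the residual fraction, try (M − N)/(W − N), using mutant, null and wild-type intensities within the linear range.

Faint signal can be called background when the whole coding region is verifiably deleted, or when it matches a transcript-free null stained alongside. If your claim needs only strong depletion, use the start-site mutant and describe it that way. If you want to call the protein dispensable, use a verified null.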